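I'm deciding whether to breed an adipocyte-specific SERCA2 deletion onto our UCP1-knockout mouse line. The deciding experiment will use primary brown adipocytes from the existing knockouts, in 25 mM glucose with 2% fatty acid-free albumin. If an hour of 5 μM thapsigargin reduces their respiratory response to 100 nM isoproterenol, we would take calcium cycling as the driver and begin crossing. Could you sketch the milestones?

Your criterion could launch a year of breeding on a subtraction effect, so make the first milestone a continuous recording. Measure untreated respiration, inject thapsigargin or vehicle, read for sixty minutes, and stimulate. Report the peak relative to both the untreated level and the level reached on the drug. Use FCCP in neighboring wells to see whether capacity caps that peak.

The second milestone is independent evidence, since the drug could supply extra respiration while removing a SERCA-dependent part. Silence Atp2a2 for 72 hours, and treat other cells with 20 μM BAPTA-AM for one hour. Confirm lower expression and calcium buffering. Consider the two together, as another isoform might stand in for SERCA2.

Why would your original assay look positive? Under your conditions, thapsigargin raises the starting level while the peak stays as high, which narrows the gap between them. I can't tell you what fuels that rise, but knockdown barely affects stimulated respiration in these cells, and chelation has no detectable effect. If your response persists through both, don't start the cross.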